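Dear student,

A membrane biologist would readily assume that a lipid-transfer mutant of ATG2A, present in the right amount and place, lacks only transfer. Yet preliminary evidence suggests that it may also struggle to link two membranes, so its failure cannot be pinned on transfer.

A yeast biologist might equally trust lysine-free GFP, designed to escape destruction after stalling on ribosomes. It actually accumulates poorly, possibly because it folds badly, making it a poor reporter of aggregation. Neither alteration is as selective as intended.

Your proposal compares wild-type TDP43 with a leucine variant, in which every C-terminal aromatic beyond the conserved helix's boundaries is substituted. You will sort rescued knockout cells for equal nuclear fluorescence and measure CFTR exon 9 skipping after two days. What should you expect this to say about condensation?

You are also trusting a many-residue change to remove just one ability. Abilities built from the same material often fail together, and the one under study takes the blame. Your sorting handles the GFP kind of trouble, but as with ATG2A, a second activity is lost. Expect severely reduced skipping, which will make condensation look essential.

The two tryptophans flanking the helix are needed for efficient splicing, though not for droplets. Please keep them and the tyrosine, and turn only the phenylalanines into serines. That smaller change prevents condensation with little splicing loss. Run it beside a tryptophan-only mutant, using the same sorting gates, and check endogenous exons too, since this reporter can give a harsher verdict.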